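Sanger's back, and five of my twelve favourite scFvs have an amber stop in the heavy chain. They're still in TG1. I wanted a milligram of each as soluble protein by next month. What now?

Change each amber codon to a glutamine codon, and next month is still realistic. TG1 is a supE strain that reads amber as glutamine some of the time, so that is the residue you selected. These clones are common in synthetic libraries and can be perfectly good binders.

Check the traces first, confirming that the stops lie within VH rather than at the vector's usual junction with gene III, and that the five are distinct. Then order mutagenesis primers and allow about a week to get sequence-verified plasmids. If you are changing vector anyway, corrected synthetic genes may be less work. Don't move the uncorrected five into HB2151 or BL21, where they will be truncated.

Start the other seven now. For a typical lac-driven phagemid, use HB2151, grow 1 L in 2xYT with antibiotic and 0.1% glucose to an OD600 of about 0.8, and induce with 0.5 to 1 mM IPTG overnight at 25 to 30°C. Purify by nickel affinity if they are His-tagged, then by size exclusion. Check the medium as well as the periplasm, since scFvs often leak.

Yields commonly range from 0.1 to a few milligrams per litre, so a 50 mL pilot will tell you how far to scale. For poor expressers, transient mammalian expression as scFv-Fc is a good fallback if bivalency is acceptable.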